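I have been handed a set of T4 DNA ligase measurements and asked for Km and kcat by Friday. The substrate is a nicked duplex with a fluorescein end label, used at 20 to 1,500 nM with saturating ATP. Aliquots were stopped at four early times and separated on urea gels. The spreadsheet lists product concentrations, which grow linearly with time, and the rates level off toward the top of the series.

Fluorescence gives a true ligation rate only if the signal keeps pace with sealing. With a quenched beacon read live, it can lag above a few hundred nanomolar, and I would then fit below that ceiling and check any downturn independently. Here, though, product was measured as separated bands after the reactions had stopped, so delayed brightening cannot affect the rates. I will keep the whole range, fit v = Vmax[S]/(Km + [S]), and divide Vmax by enzyme concentration for kcat. The highest points usefully define the plateau.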